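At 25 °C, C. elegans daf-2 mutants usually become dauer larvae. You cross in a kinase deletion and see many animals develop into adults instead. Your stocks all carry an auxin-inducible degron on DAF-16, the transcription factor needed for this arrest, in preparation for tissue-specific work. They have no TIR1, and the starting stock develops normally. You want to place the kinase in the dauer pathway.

**1. What else could let these worms reach adulthood?**

The degron may leave too little DAF-16 for arrest, even without TIR1.

**2. Wouldn't the starting stock reveal that?**

It might not. Well-fed wild-type worms develop without DAF-16, so the same tag can matter only in daf-2 animals.

**3. How do you separate the explanations?**

Blot stage-matched tagged and untagged larvae with anti-DAF-16. Score wild type, singles and double in both backgrounds, subtracting the daf-2 adult fraction from the double's in each. Credit the deletion alone for rescue that survives removing the tag.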